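A white blood cell infected with Theileria carries many parasite nuclei. A drug can cut their number while the cell keeps dividing for days, possibly because the survivors suffice. A screen based on host growth discards that drug.

Similarly, a mutant yeast colony can correctly rebuild a broken nutritional gene yet fail to grow on plates that select for it. Nobody knows why, but sequencing reveals the repair. Both tests depend on a consequence that success need not bring.

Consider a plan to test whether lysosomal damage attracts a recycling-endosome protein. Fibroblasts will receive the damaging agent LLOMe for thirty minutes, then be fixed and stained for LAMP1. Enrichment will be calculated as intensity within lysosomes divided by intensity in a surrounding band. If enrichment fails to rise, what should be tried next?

The consequence demanded here is entry into the lysosomal outline. Vesicles stopping just outside would be overlooked, like the active drug or the repaired gene. Unlike those cases, they could also count against the result by brightening the band.

Trafficked proteins can relocalize beside an organelle without overlapping it, as Ral GTPases do at mitochondria after CCCP. Whether this protein does so is unknown, so before raising the dose, draw intensity profiles across treated and untreated lysosomes. If the peaks are displaced, abandon the ratio and measure each punctum's distance to the nearest lysosome in both groups. Accumulation should appear after treatment as distances shorter than those of puncta scattered randomly within the same region.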